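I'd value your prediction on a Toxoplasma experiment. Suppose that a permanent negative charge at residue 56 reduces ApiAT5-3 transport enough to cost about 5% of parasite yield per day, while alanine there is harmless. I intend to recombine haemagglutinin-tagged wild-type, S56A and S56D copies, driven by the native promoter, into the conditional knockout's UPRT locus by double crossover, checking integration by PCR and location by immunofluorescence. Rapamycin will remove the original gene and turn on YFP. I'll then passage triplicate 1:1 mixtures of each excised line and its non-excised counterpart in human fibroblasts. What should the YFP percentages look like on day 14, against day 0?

After excision, each YFP parasite depends on its added copy. Could unequal expression mimic a mutation effect? That would need the lines to differ appreciably, but all carry a single copy at the same locus under the same promoter, so it's unlikely, and the wild-type mixture shows whether that arrangement fully complements.

The rest is compounding. A 5% daily cost gives S56D a relative yield of 0.95^14, or about 0.49, making its share 0.49/1.49.

Starting from 50% YFP, wild type and S56A should therefore remain near 50% on day 14, while S56D should fall to roughly 33%, about two-thirds of its day 0 value.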